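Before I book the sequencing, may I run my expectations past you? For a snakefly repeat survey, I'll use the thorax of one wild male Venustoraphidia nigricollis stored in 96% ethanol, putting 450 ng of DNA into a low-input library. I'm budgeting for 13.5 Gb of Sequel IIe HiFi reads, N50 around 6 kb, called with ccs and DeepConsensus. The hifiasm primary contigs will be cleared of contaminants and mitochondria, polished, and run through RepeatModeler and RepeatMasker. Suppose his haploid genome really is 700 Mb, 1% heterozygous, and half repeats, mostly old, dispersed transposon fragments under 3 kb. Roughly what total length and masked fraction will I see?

A yield of 13.5 Gb over 700 Mb gives about 19-fold coverage, or nearly 10-fold per haplotype and for the male's X. Fragmentation and any library amplification will leave some regions thinly covered, but at this depth the main cost should be contiguity, with little total sequence lost.

At assembly, repeats could collapse. However, old transposon copies have diverged enough for HiFi reads to distinguish them, and 6 kb reads commonly span fragments under 3 kb into their flanks. Losses should be concentrated in satellites and ribosomal arrays, a minority of the stated repeats. Conversely, 1% heterozygosity could leave both parental copies in the primary contigs. Hifiasm purges these by default and ordinarily handles this divergence well, so a residual excess of several percent is likelier than major inflation. Such duplicates also carry about the average repeat content, barely changing the masked fraction.

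Cleaning and polishing should remove little nuclear sequence. At masking, the most decayed or rarest fragments may escape recognition, lowering the figure somewhat, although abundant families should be recovered.

The rough expectation is therefore about 700 Mb, plausibly 650 to 770 Mb, with around 45 to 50% masked. The assembly may be fragmented, but the planned sequencing suits a repeat survey.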